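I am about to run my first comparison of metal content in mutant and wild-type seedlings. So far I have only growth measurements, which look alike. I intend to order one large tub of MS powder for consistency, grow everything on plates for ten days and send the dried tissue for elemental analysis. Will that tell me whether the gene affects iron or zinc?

Make your baseline MS from individual salts, and treat citrate as its own variable. Purchased powder can contain citrate, which the standard formula lacks. It can decrease seedling iron and alter zinc in one genotype more than another, so buying one tub does not protect you.

Grow both genotypes with 0, 50 and 100 µM citrate at pH 5.7, then compare their metal ratios across replicated treatments. Keep all three levels, because citrate-free plates alone could hide a real defect. The evidence is sparse, but a shifting ratio would indicate a conditional phenotype.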